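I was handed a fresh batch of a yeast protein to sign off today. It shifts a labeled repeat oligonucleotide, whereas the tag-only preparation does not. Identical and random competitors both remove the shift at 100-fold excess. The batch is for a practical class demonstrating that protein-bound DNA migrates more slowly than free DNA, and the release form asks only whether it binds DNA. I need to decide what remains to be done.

If I hurriedly wrote "nonspecific," I would be overclaiming, since that much random DNA can strip a probe from a selective protein too. That matters whenever a conclusion depends on sequence preference, and I would then want direct affinities for both strands, the duplex and scrambled controls.

But this form asks only about DNA binding, and the class needs only a visible shift. The gel shows one, and the tag does not account for it. I need no further measurements. I will write "binds DNA," attach the image and release the batch.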